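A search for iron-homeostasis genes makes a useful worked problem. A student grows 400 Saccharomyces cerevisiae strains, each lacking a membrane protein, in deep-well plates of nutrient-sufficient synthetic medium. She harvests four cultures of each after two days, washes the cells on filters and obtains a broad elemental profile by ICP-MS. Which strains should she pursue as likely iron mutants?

Each profile records both elements that cells regulate and elements they pick up incidentally. Essential metals may be buffered while unneeded molybdenum varies. Thus a high-affinity iron uptake mutant can accumulate Mo with no significant difference in iron, copper, cobalt, manganese or zinc, escaping a search for low iron.

The student should first verify that Mo rises in FET3, FTR1 and CTR1 deletions and iron-limited wild type, since the Mo-only profile is known from a single synthetic-medium screen. Elsewhere, impaired uptake can lower Fe or Cu.

Using values normalized for biomass and plate, she calculates Z = (strain value − reference median) / robust standard deviation. She pursues any strain exceeding about 3.5 for Mo or falling below −3.5 for Fe or Cu.

Elevated Mo first suggests iron deficiency, including deficiency secondary to poor copper delivery. Defective mitochondria are the principal alternative, especially when K and Mn fall. Low Mg, P and Co instead suggest the vacuolar ATPase. Chelator sensitivity, iron-regulon induction, rescue with iron or copper, and growth on glycerol then test these provisional readings.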